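An absorbance scan is meant to reveal whether a protein binds heme. With a TANGO2-family protein and oxidised heme, however, the telltale peak can take hours to emerge, possibly because the protein prefers reduced heme. A prompt scan can therefore label a binder as a nonbinder.

Morpholinos, synthetic molecules that make cells skip a segment of RNA, pose a similar problem in lab-grown retina. Their action can build for weeks, perhaps partly because entry is slow, so a useful one looks feeble after a few days. In both assays, an unfinished response is mistaken for the final one.

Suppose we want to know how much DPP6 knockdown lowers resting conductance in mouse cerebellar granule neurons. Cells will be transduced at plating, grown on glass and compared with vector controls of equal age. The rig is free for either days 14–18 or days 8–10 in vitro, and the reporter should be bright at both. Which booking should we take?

The earlier booking also samples a process in progress. The conductance difference corresponds to the absorbance peak or the skipped RNA, and would be underestimated, making an effective hairpin seem inactive. The mechanisms differ, so only knowledge of these neurons can tell us how long to wait.

Limited observations show that they are electrically in flux at days 8–10 and stable at about two weeks, when knockdown has a much greater effect, probably owing to maturation. Matching ages cancels drift without making that effect arrive sooner. Take days 14–18. Verify that controls fire strong trains of spikes and that resting potential and input resistance have levelled off, then alternate the conditions throughout the booking.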